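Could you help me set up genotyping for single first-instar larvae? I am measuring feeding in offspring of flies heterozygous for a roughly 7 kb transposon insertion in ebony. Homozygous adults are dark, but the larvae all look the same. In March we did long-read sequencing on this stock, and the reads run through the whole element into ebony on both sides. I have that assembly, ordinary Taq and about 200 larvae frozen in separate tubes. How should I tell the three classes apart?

Use a standard three-primer PCR. The design becomes unsafe when the insertion is known only from an annotation. The classical e^1 allele, for example, can give a wild-type-sized product across its listed exon 2 site, so people often do better with the e^11 deletion. Reports on e^1 are mixed, and its users should check their own homozygotes. Your reads establish the element's position in the very stock you are using, so you can design directly from them.

1. Choose a forward and a reverse primer in unique ebony sequence on either side of the insertion, about 600 bp apart on the wild-type chromosome.
2. Choose a third primer inside the element, pointing outward toward the reverse primer, to give a junction product of about 350 bp. Match the melting temperatures of all three.
3. Use an extension time of about 45 seconds. This is enough for both diagnostic products, but too short to copy across 7 kb.
4. Run a dark homozygote, a wild-type fly, a known heterozygote and a water blank. Expect 350 bp alone, 600 bp alone, both bands and no band, respectively.
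5. Extract a few known heterozygous larvae exactly as you will extract the samples. If the smaller product overwhelms the larger, reduce the transposon primer until both are clear.
6. Amplify the experimental extracts and separate the products on a 1.5% agarose gel, including the controls in each run.
7. Call genotypes without looking at the feeding data. Repeat blank or doubtful lanes, and leave them unassigned if they fail again.
8. Tally the classes. With equal survival, 200 larvae should include roughly 50 wild types, 100 heterozygotes and 50 mutants.

You can then compare feeding among the three groups. There is no reason to change alleles or map the insertion again.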